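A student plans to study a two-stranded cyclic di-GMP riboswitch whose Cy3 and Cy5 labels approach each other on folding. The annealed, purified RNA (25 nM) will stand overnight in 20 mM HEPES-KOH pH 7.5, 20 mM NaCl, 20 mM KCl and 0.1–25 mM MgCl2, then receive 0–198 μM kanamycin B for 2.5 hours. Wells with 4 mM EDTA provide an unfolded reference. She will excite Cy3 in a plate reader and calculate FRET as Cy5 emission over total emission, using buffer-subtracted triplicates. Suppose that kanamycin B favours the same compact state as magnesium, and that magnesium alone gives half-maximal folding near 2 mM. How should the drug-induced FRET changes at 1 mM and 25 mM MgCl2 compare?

Let's start with how much RNA is left to fold. With a midpoint near 2 mM and a Hill coefficient of one to two, we get roughly 20–35% folded at 1 mM magnesium and 93–99% at 25 mM. If kanamycin favours the same state, we have plenty of room for a response in the first case and very little in the second.

Could the drug change the dyes' brightness and mimic folding? We would need a substantial effect on one dye relative to the other. Kanamycin has no visible chromophore, and even diffusion-limited collisions at 198 μM would quench well under 1% of emission over a roughly nanosecond lifetime. Binding beside a dye could alter it locally, but nothing here suggests an effect rivalling the folding of most of the RNA.

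We might also expect 25 mM magnesium to weaken binding of this cationic drug. That is plausible, but it only shrinks a response that is already small.

So we expect a clear, dose-dependent FRET increase at 1 mM MgCl2, heading towards the folded value, though not necessarily reaching it by 198 μM. At 25 mM, FRET should start high and change little.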